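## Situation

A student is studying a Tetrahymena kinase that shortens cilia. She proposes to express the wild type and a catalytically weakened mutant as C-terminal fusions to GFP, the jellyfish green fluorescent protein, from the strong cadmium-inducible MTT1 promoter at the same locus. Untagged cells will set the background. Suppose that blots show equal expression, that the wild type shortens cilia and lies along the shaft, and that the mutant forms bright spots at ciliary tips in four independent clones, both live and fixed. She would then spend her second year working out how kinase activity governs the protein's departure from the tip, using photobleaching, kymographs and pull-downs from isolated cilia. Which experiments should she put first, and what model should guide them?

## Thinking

The tempting model is that the kinase rides to the tip and needs its own activity to leave. Before giving that a year, I want to know what else would make the same spot. Fixation cannot, since it appears live. Four clones exclude a clonal accident, and equal blots exclude a simple difference in total expression. Untagged cells exclude autofluorescence, but they tell me nothing about where abundant GFP goes.

Equal expression is also compatible with both proteins being far too abundant. Suppose the promoter gives tens of times the native amount. Transport toward the tip and retrieval from it have finite capacities, and an imbalance of just one molecule per second deposits 3,600 in an hour, easily a bright spot. The tip is a dead end where surplus protein could collect, and the weak self-association of many GFP variants could help hold it there.

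Would the wild type not pile up too? Not necessarily, because it is changing the cilium. A shortening cilium is losing material from its tip and may receive less cargo, so it could shed a deposit that a stable or growing one retains. The mutant might then show merely the default fate of an overproduced GFP fusion, while the wild type is the exception. That would reverse the interpretation without involving any regulated departure of the kinase. Slow bleaching recovery, stationary kymograph traces and plentiful pull-down partners would all fit either account, so her proposed experiments could run for months without exposing the problem.

I cannot say that the spots are artifacts, but the risk is substantial, and a couple of months should resolve it. I would first have her express GFP alone from the same locus, at a matched level and with the same cadmium exposure. Alongside that, she should tag both kinase versions at the native locus with a monomeric fluorophore and compare cilia of similar length.

Her working model should be overload until those results arrive. If GFP alone spares the tips and the mutant still accumulates at native levels, activity-dependent departure deserves the year, starting with photobleaching.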